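**Deciding who has tuberculosis-specific CD4 T cells**

CD154 marks antigen-activated CD4 T cells, so it is natural to count anyone with a background-subtracted CD154 signal as sensitised to *M. tuberculosis*. But when thawed PBMC are stimulated for 18 hours with CFP-10/ESAT-6 peptides and stained intracellularly, that signal is detectable in more than half of adolescents who are still negative by interferon-gamma release assay (IGRA). It does not rise significantly on IGRA conversion. IFN-γ, TNF and IL-2 responses are very low or undetectable beforehand, and all three rise significantly.

The cause isn't established. Non-specific background is a possible explanation, though the signal could also come from real antigen-specific cells that make little of these cytokines.

The pattern holds in South African adolescents who later convert. Don't assume that it is either present or absent in other populations, fresh cells, whole blood, shorter stimulations or surface activation-marker assays. CD154 co-expressed with cytokines remains informative when modelled against background with COMPASS. Response probabilities are then very low in most people before conversion and consistently high in persistently IGRA-positive people.

For this assay, and as a starting point for similar ones:

1. Stain IFN-γ, TNF and IL-2 alongside CD154, and use CD4 cells expressing any of the three cytokines as the primary readout.
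2. Call responders from each person's stimulated and unstimulated counts. One rule that works requires both a false discovery rate of at most 0.01 by MIMOSA, a Bayesian mixture model, and a frequency at least three times background. Expect it to miss roughly a third of recent converters and a tenth of persistently IGRA-positive people.
3. Base these calls on CFP-10/ESAT-6. With *M. tuberculosis* lysate, which shares antigens with BCG and environmental mycobacteria, most of these BCG-vaccinated adolescents pass the cytokine rule even while IGRA-negative.
4. Report CD154-only responses separately, as being of unconfirmed specificity.

Results differ between labs, so check your own assay. Score CD154 and cytokines in IGRA-negative and IGRA-positive donors from your population, both by subtraction alone and by the responder rule. If CD154 separates the groups, it is usable with that protocol and scoring method.

Until it passes that check, call responders on cytokines and don't count anyone as sensitised on CD154 alone.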